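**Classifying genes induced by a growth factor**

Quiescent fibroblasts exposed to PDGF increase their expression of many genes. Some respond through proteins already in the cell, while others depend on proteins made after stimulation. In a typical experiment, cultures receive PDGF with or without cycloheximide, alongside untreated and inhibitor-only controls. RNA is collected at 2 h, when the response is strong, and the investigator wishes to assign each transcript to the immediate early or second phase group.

The assignment depends chiefly on what happens when each transcript first rises. By 2 h, an initially suppressed transcript may have regained its usual level, probably because cycloheximide also stimulates stress kinases and removes feedback repression. A nearly flat inhibitor-only control does not exclude this.

Locate the onset with PDGF samples at 0.5, 1, 2 and 4 h. Then measure untreated (U), stimulated (S), inhibitor-only (C) and doubly treated (B) cultures at onset and afterward. Begin with 20 μM cycloheximide given 10 minutes ahead, with equal exposure in C.

For each significantly induced time, use linear values to obtain inhibition, 1 − (B − U)/(S − U). Note any class that changes under the additive correction, 1 − (B − C)/(S − U).

| Inhibition | Working class |
|---|---|
| Below 20% from onset onward | Immediate early |
| 20–80% early, regardless of recovery | Probable second phase |
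| Above 80%, with no inhibitor-only effect | Clear second phase |

How often recovery occurs across cell types is uncertain, so plot all four conditions over time and inspect them.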